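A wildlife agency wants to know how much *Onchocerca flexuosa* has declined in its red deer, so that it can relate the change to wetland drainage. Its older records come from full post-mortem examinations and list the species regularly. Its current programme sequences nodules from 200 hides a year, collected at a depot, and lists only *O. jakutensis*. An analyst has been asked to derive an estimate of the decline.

Most people would apply the rule of three, cap current prevalence at 3/200, or 1.5%, and subtract that from the old figure. Deriving the rule shows why this fails.

With prevalence p and detection probability s, each deer tests positive with probability ps. The chance of no positives among n deer is (1 − ps)^n, roughly exp(−nps). Setting this to 0.05 gives an upper limit of about 3/(n × s).

The 1.5% thus assumes s = 1. However, *O. flexuosa* nodules tend to remain on the back muscles when the hide is removed, unlike those of *O. jakutensis*. For depot material, s is unknown and possibly near zero. Neither a limit nor a decline can be estimated, because the change of material could explain the whole disappearance.

The agency needs new observations on deer picked without regard to nodules. Before trimming, examine the fascia from shoulder blades to sacrum, the thighs and the matching hide. Confirm species by morphology and sequencing, and tabulate them by surface, since skinning techniques may differ. Compare that prevalence with the post-mortem records before considering drainage.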